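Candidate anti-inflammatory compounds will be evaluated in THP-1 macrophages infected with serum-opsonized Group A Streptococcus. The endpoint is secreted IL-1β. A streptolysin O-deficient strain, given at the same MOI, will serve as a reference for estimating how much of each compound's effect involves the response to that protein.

Subtracting the mutant's signal from wild type's is the obvious analysis, but it could understate the protein's contribution. For one deficient strain at least, THP-1 uptake exceeds wild type's, and opsonization increases it while compressing the IL-1β gap.

We will therefore measure intracellular colonies and IL-1β for both strains, with and without opsonization, under compound and vehicle. Because opsonization can itself suppress release in other infections, uptake explanations will require supporting results from equalized loads or verified blockade of both strains. Where loads differ without those controls, we will report inhibition at equal input and leave the protein's role open.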